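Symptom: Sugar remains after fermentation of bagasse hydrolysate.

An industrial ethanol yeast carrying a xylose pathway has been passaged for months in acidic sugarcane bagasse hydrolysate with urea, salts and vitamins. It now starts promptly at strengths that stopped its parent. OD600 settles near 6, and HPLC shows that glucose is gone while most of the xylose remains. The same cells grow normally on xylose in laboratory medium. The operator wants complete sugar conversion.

Likely cause: The passages ended before xylose use began. Xylose follows hexoses and acetate, so cultures that stall on lean nutrients are probably selected only for surviving and starting quickly. More identical passages are unlikely to help, and growth in clean medium does not predict consumption in hydrolysate.

Remedy: Branch the populations so that most lines receive 10 g/L yeast extract, keeping a minority on urea. Seed each passage at no more than OD600 0.1, because dense seeding masks sensitivity to inhibitors. Transfer once growth slows and xylose is confirmed spent. Raise hydrolysate strength when lag and final density stop getting better.

Then isolate colonies from every line and grow them in strong hydrolysate with the original cheap supplements. Some enriched descendants can finish xylose without extract, while others will barely grow. Keep those with the least residual xylose and most biomass, even if they start slightly later.

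Limits: This remedy is not well tested across feedstocks, and nitrogen shortage is unproven. Check aeration too, and compare sugar profiles with and without extract at equal inoculum.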